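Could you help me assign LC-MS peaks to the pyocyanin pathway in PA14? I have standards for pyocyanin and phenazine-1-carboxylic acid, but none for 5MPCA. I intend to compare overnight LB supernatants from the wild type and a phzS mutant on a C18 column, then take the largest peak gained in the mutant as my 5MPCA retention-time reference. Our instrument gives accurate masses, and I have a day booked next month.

That largest peak could be something else. In at least one P. aeruginosa background, knocking out phzS gives no appreciable 5MPCA in overnight LB supernatant. Get your reference from E. coli expressing phzA-G, phzM and phzS with a late frameshift, since its filtrate contains the compound. Experience differs across laboratories, so verify both sources on your instrument. Extract m/z 239.0815 and look for a peak present in the producer but absent from empty-vector filtrate. Then assign a PA14 peak to 5MPCA only if it matches that mass and retention time.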